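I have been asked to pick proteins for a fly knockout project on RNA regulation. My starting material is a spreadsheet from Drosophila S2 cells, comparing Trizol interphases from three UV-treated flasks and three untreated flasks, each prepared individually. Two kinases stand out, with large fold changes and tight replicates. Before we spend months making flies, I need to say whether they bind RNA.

I can't tell yet. UV-generated complexes increase how much uncrosslinked protein reaches the interphase, so those untreated flasks understate my background. Tight replicates could simply be repeating that error.

I'll grow SILAC-labeled cultures, irradiate one, and combine equal amounts before adding Trizol, so carryover affects both labels alike. Then I'll blot equal portions of the purified material with and without RNase, looking for a stronger normal-sized band after digestion. Only that earns the word "binder." An unchanged band leaves the question open. Experience here is mostly with human cells, so I'll include a known fly binder.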